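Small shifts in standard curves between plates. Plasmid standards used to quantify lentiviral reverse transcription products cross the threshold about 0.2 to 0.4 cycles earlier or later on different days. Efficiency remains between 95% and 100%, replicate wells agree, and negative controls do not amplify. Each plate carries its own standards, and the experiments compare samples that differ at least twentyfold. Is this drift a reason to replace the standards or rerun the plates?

No, this is normal variation between runs. A shift of 0.2 to 0.4 cycles corresponds to about 15 to 30% in apparent quantity, whereas a twentyfold difference is more than four cycles. The standards on each plate also correct for any shift they share with the samples.

Keep the data and carry on, with a few routine habits:

- Quantify each plate against its own curve, using consistent threshold and baseline settings.
- Store standards as single-use aliquots in low-binding tubes with carrier nucleic acid.
- Include one aliquoted reference sample on every plate to distinguish run variation from deteriorating standards.

Make fresh dilutions if the standards move steadily later by about a cycle, the lowest points start dropping out, or efficiency falls outside 90 to 110%.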